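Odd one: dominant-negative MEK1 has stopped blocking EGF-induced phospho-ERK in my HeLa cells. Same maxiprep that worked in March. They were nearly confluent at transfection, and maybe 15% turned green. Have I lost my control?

Probably not. With only 15% of cells transfected, the other 85% respond normally to EGF, so even a perfect block would barely dent phospho-ERK on a whole-lysate blot. Nearly confluent HeLa often transfect poorly, whereas a maxiprep stored cold is usually good for years.

Repeat with healthy, low-passage cells seeded the day before to reach about 60 to 70% confluence. For a six-well plate, start with 2 to 2.5 µg DNA per well and the reagent ratio that worked in March. Check the green fraction at 24 hours, aiming for 70% or more before committing to a blot. Starve for four hours to overnight, then stimulate for five minutes with your March dose of EGF, or about 10 ng/mL, since a very strong stimulus can overcome a dominant negative. Include empty vector with and without EGF, plus a well given 10 µM U0126 for 30 to 60 minutes beforehand to show what a full block looks like. Probe for total ERK and for MEK1 or its tag too, as the mutant needs to be well in excess of endogenous MEK.

The most direct check on the construct is to fix a stimulated well and stain for phospho-ERK, which works even at 15% efficiency. Green cells should be dim beside their untransfected neighbours, while cells given GFP alone should respond normally. Methanol permeabilisation can quench GFP, so have an anti-GFP antibody handy.

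If efficiency stays low at the right density, try fresh transfection reagent and a new thaw of cells, and test for mycoplasma. You can also get around it by electroporating, or by measuring phospho-ERK by flow cytometry and gating on green cells. I'd only suspect the maxiprep if another plasmid transfects well beside it, or if bright green cells still respond fully. In that case, check it on a gel, sequence it and prepare a fresh batch.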